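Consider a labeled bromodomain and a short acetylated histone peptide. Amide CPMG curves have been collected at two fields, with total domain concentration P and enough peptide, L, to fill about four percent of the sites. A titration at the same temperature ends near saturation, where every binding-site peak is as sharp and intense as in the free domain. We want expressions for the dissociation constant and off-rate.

Dispersion arises as nuclei jump between free and bound frequencies at kex = kon[L]free + koff. If the complex also exchanged among conformations, its R2 would rise, its peaks would stay weak, and an equal-R2 fit would underestimate the bound fraction, pB. Here the bound peaks are sharp, so fit as usual, sharing R2 and floating pB.

Equilibrium requires (1 − pB)kon[L]free = pB·koff, giving koff = (1 − pB)kex. Mass balance gives [L]free = L − pB·P, so Kd = (1 − pB)(L/pB − P). Compare this with the titration value as a routine check.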